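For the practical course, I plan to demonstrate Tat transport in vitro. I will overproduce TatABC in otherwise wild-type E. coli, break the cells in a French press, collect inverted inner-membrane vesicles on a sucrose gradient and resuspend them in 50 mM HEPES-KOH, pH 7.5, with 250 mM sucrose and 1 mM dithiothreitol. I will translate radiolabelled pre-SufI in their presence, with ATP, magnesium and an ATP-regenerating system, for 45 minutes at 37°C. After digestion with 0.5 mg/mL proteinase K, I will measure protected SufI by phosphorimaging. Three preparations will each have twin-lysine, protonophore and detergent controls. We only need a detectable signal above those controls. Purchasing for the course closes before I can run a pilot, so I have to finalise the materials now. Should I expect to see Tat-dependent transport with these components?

Tat runs on the proton motive force, so the first thing to settle is whether your mixture can make one. You have no NADH or succinate listed, but these vesicles come from cells with an intact ATP synthase. In inverted vesicles its catalytic head faces the medium, where it can hydrolyse your ATP and pump protons inward. The regenerating system keeps that going alongside translation. Stripping off the head generally takes washing at very low ionic strength, usually with EDTA, so I would expect enough to survive in your HEPES and sucrose.

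The substrate also has to fold, and SufI is a forgiving choice. It needs no inserted cofactor or disulphide bond for export, so 1 mM dithiothreitol should do no harm. Making it with the vesicles present lets it meet the translocase as soon as it is ready. Ordinary membranes have little Tat activity in this sort of assay, but you have dealt with that by overproducing all three components together.

What about the 45 minutes? Translation will probably slow and the vesicles gradually lose their gradient, so a longer incubation would bring diminishing returns. However, SufI that has already crossed stays inside when the energy runs down. An early plateau would matter if the students were measuring rates, but it costs them little when they only need a band.

The proteinase K has to clear folded SufI outside the vesicles while sparing what is inside. At 0.5 mg/mL it should be ample, and it cannot cross a sealed membrane. Any resistant or aggregated material that survives without a membrane should show up in the detergent control. The twin-lysine substrate then tests dependence on the Tat signal, and the protonophore tests dependence on the gradient, so simple sticking is unlikely to pass for transport.

Yes, I would expect detectable Tat-dependent transport, and I am fairly confident even without a pilot. Only a modest fraction of the precursor may be protected, but radiolabel and phosphorimaging suit that well. Go ahead and order the materials as planned.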